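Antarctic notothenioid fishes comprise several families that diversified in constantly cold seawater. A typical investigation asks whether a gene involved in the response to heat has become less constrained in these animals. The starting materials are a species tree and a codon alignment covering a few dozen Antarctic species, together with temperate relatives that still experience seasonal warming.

Such a question must be answered for the major lineages as well as the whole radiation. RELAX raises the reference dN/dS values to a power, K, with K < 1 signifying relaxed selection and K > 1 intensified selection. All test branches share that exponent. Consequently, one family may generate convincing intensification for the radiation while another, in the same cold water, has lost constraint.

Begin by mapping verified disabling mutations and masking disrupted codons. Define well-supported subclades in advance, each larger than a few short branches. After a provisional overall fit, test every subclade, including its internal branches, against the same declared temperate reference. Other Antarctic branches remain unlabelled, and p-values are corrected for multiplicity.

Concordant K estimates permit an overall summary. Discordant estimates require separate reporting, followed by an overall fit omitting the suspected driver. The frequency of such reversals is unknown, and this comparison is how to detect one in a given gene. A nonsignificant subclade remains inconclusive, and a significantly relaxed gene may still function.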